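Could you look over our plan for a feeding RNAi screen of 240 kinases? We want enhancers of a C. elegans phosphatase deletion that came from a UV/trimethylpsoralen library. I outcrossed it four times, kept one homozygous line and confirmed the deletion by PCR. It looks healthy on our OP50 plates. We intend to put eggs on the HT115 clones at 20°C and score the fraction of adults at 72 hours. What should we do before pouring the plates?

First compare your line with an independent allele on pure HT115. PCR confirms the deletion but says nothing about other mutations, and these can be nearly silent on OP50. The stock RB2355, for example, carries a background mutation in the copper importer chca-1 that roughly doubles development time on HT115 without any RNAi. Something similar would leave you no adults to score. How often this happens is unknown, so check directly.

1. Bleach the received stock, your line and wild type, and put eggs on both OP50 and empty-vector HT115. Do not transfer by chunking, since even 1% OP50 can mask the defect. Time development to mid-L4 in three replicates of over 50 animals, allowing at least five days.
2. Include an independent null, ideally a CRISPR deletion in your wild type. If it grows normally while yours lags, suspect the background and consider screening with the new allele.
3. If you keep the original, outcross further and establish several homozygous lines. A mutation at recombination fraction r survives n selected meioses with probability (1 − r)^n. After six, that is about 2% if unlinked but 74% at 5 cM.
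4. Retest each line on pure HT115, keeping siblings on OP50. Choose lines that carry the deletion and match the independent allele. Normal homozygotes, or slow lines lacking the deletion, indicate a separate cause. Uniformly slow lines could still reflect linkage.
5. If delay persists, try 10 µM copper chloride. Rescue suggests copper deficiency without identifying a gene, and other causes are possible. Map and sequence the mutation, confirm it by transgenic rescue, and genotype both loci to select recombinants. Adding copper to the screen would only hide it.
6. Now set the scoring time. Compare every clone with the same genotype on empty vector, and confirm hits in the independent allele.

If both alleles share a delay that the phosphatase gene rescues, it is real biology and belongs in your baseline.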